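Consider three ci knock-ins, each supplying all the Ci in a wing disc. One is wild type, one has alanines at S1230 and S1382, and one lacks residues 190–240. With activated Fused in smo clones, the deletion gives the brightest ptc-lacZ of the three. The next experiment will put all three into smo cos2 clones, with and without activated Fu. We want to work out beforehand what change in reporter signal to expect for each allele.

Expect a rise only for wild type, and expect both mutants to stay level or fall.

Reporter intensity reflects Ci output multiplied by a staining and imaging factor. Dividing by wild-type border intensity from the same experiment cancels that factor, giving A = clone intensity / border intensity. Removing Cos2 blocks processing and raises the baseline, so isolate Fu's contribution as D = A(with Fu) − A(without Fu), matching smo genotype and ci dose.

Blocked processing supplies more full-length Ci, which tempts us to assume D is positive. But Cos2 probably also helps Fu activate Ci through an incomplete set of sites. Intact Ci manages without that help and roughly doubles. The alanine mutant has lost sites, and so has the deletion, which spans S218. Relief of inhibition can raise the deletion's baseline, but cannot restore its missing site.

This reasoning explains a lost response. The frequent outright inhibition is unexplained and rests on limited evidence. Therefore test D two-sided, with and without Cos2, verify the wild-type rise, stain full-length Ci for abundance, and confirm the deletion's behavior with point mutants.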